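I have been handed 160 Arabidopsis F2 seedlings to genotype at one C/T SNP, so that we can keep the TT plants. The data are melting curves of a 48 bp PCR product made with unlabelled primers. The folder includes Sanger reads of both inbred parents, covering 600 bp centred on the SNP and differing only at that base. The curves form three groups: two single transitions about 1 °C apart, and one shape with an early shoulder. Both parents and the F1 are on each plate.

Most people would match each group to its control and call the genotypes directly. Is there any reason for me to do more?

That reading goes wrong when one chromosome carries an extra variant beneath a primer. Even a mismatch at the 5' end can make that copy amplify late, so a heterozygote starts to resemble the homozygote of the well-matched allele. In uncharacterised material, a second heterozygote shape would send me off to sequence the primer sites.

Here, though, the parental reads already cover both sites completely, and the target is the only difference. Every seedling inherited this region from those two inbred parents. The primers therefore meet identical binding sequences on both chromosomes, and there is no mismatch to favour one over the other. Further sequencing or redesign would add nothing.

I will score as usual, checking normalised and derivative plots against the controls and repeating any failed wells. The group matching the F1 is CT, the higher-melting single transition is CC, and the lower is TT. Those last plants get potted on.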